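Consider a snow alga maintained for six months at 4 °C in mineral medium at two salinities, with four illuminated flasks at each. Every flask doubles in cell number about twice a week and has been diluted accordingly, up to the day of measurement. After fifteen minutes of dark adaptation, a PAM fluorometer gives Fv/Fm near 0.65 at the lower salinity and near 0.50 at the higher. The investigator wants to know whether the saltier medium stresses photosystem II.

Dark-adapted Fv/Fm expresses the potential efficiency of the photosystem II that still fluoresces, and does not test whether electrons keep flowing under light. This matters when algae have spent weeks or months in storage, darkness or incubation with no independent sign of activity. Such material can retain a ratio around 0.5 without measurable transport, so it needs a rapid light curve before being described as active.

These flasks, however, are still doubling twice a week in mineral medium. With no organic food supplied, that growth depends on photosynthetic electron transport. The age of the experiment therefore raises no doubt about activity, and Fv/Fm can serve in its ordinary role as a stress indicator.

Calculate (Fm − Fo)/Fm for each flask, using the same instrument settings throughout. Treat flasks as the replicates, and report the difference between the salinity means with its confidence interval. If the drop of about 0.15 is clear against the variation among flasks, conclude that the saltier medium lowers maximum photosystem II efficiency, consistent with stress.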